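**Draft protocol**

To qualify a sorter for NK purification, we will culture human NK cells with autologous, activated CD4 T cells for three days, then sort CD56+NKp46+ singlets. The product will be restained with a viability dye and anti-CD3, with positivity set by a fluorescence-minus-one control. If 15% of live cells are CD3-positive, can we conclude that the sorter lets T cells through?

**Comments**

Dead cells bind antibody indiscriminately, but your viability dye excludes them. The weakness is inferring contamination from a molecule that may have moved, since a label remains detectable wherever it goes. In worms, a probe for surface receptors follows them indoors, probably inflating the apparent surface pool. Your equivalent is CD3 carried by correctly sorted NK cells, which could condemn a sound instrument.

NK cells acquire CD3 during contact with activated CD4 T cells, so dim staining alone doesn't show impurity.

1. Label NK cells with CFSE before culture.
2. Disperse conjugates with EDTA and pipetting before sorting.
3. Judge CD3 brightness against T cells from the same well.
4. Score purity by dye and NK markers, including CD3-dim cells. Start with targets of at least 95% NK cells and under 0.5% T cells or conjugates.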